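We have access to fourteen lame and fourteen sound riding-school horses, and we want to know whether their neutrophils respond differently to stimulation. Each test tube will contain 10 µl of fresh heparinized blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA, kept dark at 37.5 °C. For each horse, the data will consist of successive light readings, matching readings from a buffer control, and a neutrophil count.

Begin with the source of the light. Activated neutrophils release oxidants that make luminol glow, so the signal is approximately L(t) = N × a(t), where N is the neutrophil count and a(t) is activity per cell.

Activity rises to a maximum at time p and then declines. If recording stops at T < p, the largest reading is simply N × a(T), which depends on speed as well as strength. No later calculation can reliably recover the missing peak.

It follows that T must comfortably exceed p. In several other mammals p is 10–15 minutes, and half an hour suffices. In horse blood with this mixture, which gives about 0.9 µM PMA, expect p near 55 minutes. Therefore read every 5 minutes for at least 90 minutes. That estimate is provisional, so try a few horses first and extend T unless their curves clearly fall.

Finally, calculate L(t)/N to remove differences in cell number. Compare these curves using a mixed model with a random intercept per horse and autoregressive errors, because neighbouring readings are correlated.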